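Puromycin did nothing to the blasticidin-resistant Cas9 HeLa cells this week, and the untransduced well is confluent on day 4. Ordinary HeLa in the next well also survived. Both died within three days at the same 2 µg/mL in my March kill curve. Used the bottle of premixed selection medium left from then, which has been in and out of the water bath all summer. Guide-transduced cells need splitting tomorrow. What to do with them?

Split them tomorrow into medium with freshly added puromycin at 2 µg/mL, and treat them as unselected so far. The old bottle has almost certainly lost activity after months of storage and repeated warming. Ordinary HeLa surviving too points to the medium rather than anything about the Cas9 line.

Use a frozen aliquot or new stock, and replate at about 20 to 25% confluence, because crowded cells die slowly. Put untransduced Cas9 cells into the same medium as a control, which should be dead in about three days. Freeze some of the transduced pool or keep a drug-free well as insurance. If this is a pooled library, carry enough cells to preserve coverage, allowing for the untransduced fraction.

The delay should do little harm, since the guide is integrated. However, editing has been running since transduction, so cells with guides against essential genes may already be dropping out. Retransduce if you need an early time point.

If the control survives again, buy new puromycin and repeat the kill curve from 0.5 to 4 µg/mL. From now on, add it to just the medium you need that day.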